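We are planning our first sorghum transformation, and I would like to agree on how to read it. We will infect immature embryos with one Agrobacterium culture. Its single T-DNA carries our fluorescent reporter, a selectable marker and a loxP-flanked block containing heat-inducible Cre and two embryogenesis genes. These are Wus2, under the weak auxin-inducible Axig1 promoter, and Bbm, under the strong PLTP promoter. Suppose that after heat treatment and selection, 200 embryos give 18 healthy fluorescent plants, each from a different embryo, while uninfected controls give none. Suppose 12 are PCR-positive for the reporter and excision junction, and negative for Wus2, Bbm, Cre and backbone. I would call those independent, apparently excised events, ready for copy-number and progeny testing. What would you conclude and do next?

Let's see whether anything could give you those twelve plants without their being what you say. Infected embryos differ from the controls in receiving the embryogenesis genes as well as the marker. Wus2 protein is known to move between cells, so it could encourage untransformed neighbours to regenerate, and the empty control plates would not exclude that. But your plants survived selection, fluoresce and carry both the reporter and the excision junction, which makes simple escapes a poor explanation.

Could lingering Agrobacterium supply the PCR bands? It should also supply backbone, Wus2, Bbm and Cre bands, and those are absent. Could the negatives just reflect bad DNA? The same plants give two positive products, including a junction that is direct evidence of recombination.

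Next I wonder about independence, since these genes can produce many somatic embryos from one explant. That would matter if you had counted sibling shoots, but each plant comes from a different embryo. Sharing one bacterial culture does not make them share an insertion.

Heat might excise the block in some cells and miss others, or a plant might be partly untransformed. That remains possible, because a leaf sample does not speak for the germline. Retained Bbm or Wus2 could also affect fertility, although the healthy growth and negative assays give no hint of retention. Still, you are claiming only apparent excision, and progeny testing is exactly how to find out what is inherited. Likewise, extra insertions are a question for the copy-number work you already intend.

So I agree with your reading, and with good confidence. You would have 18 fluorescent regenerants from 200 embryos, or 9%, and twelve independent, apparently excised events, or 6%. The other six stay outside that count. Those figures describe this construct and protocol together, which is all a first transformation needs to establish.

Take the twelve into copy-number analysis, self them, and keep the single-copy lines that transmit the reporter without the excised block.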